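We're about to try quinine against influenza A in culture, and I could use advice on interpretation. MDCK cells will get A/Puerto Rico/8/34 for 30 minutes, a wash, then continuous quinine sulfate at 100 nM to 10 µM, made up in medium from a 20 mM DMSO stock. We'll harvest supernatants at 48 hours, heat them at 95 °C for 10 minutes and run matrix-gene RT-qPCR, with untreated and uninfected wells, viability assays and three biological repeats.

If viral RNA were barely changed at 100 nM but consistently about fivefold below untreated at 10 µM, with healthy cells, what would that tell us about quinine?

The first difference between your treated and untreated wells, besides quinine, is DMSO. At 10 µM from a 20 mM stock, it is only 0.05%. It does rise with dose, but that is well below the level at which you would expect an effect on MDCK cells or influenza yield, let alone a fivefold one. A matched vehicle well is easy to add, but I wouldn't expect it to change the answer.

The second is that heated supernatant enters the RT-qPCR unpurified, carrying quinine with it. Inhibition by the medium and RNA loss during heating should be similar across wells and largely cancel. Quinine itself would have to delay amplification by about 2.3 cycles, which is implausible at the low micromolar concentration left after dilution into the reaction. Its fluorescence needs ultraviolet excitation, so it should not disturb the usual qPCR dyes either.

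With healthy cells, I would take the result as evidence that quinine has modest antiviral activity against PR8 in MDCK cells, reducing released viral RNA by about 80% at 10 µM, with little effect at 100 nM. Because you add it after adsorption and harvest at 48 hours, it could be acting on replication, release or entry in later rounds, and this design won't distinguish them. A plaque or TCID50 assay on unheated supernatant would show how far infectious yield falls. State whether your molarity refers to the salt or the base, since the usual sulfate contains two quinine molecules, and keep the claim to cell culture.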